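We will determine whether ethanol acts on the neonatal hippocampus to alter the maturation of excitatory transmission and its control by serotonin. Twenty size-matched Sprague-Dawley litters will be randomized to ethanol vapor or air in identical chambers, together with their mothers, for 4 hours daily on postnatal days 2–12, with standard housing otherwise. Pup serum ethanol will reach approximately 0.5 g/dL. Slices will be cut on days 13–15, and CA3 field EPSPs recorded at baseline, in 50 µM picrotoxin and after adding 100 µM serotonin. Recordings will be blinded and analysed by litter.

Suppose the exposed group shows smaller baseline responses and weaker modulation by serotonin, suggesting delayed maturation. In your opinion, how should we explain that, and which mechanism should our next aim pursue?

Let's follow the ethanol from the chamber to the recording. It enters both mother and pups, and the pups reach 0.5 g/dL, about 110 mM. Some reaches the hippocampus, but the same concentration reaches the circuits governing arousal, suckling and breathing. That is a deeply sedating dose, and neonates clear it slowly, so impairment lasts many hours beyond the four in the chamber. The mother clears it faster, although her care and milk letdown may also suffer.

Now let's follow the milk. Air controls keep feeding, while exposed pups probably feed poorly for a substantial part of eleven consecutive days, during which they should roughly triple their weight. A brief missed feed could be made up, but this exposure is likely to restrict growth, perhaps with chilling as well. Early undernutrition can itself delay synaptic development and alter serotonin signalling, so it could produce a sizeable share of our result. Matching litter sizes and chambers doesn't equalize intake.

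By the time we cut slices, the ethanol has largely or entirely gone, and we record the accumulated consequences of all these routes. A smaller field EPSP could also reflect fewer recruited fibres or surviving cells, which is plausible at this dose. We need response slopes against fibre volley amplitude to assess that, and later ages to distinguish delay from lasting loss.

We should conclude that the exposure regimen alters CA3 transmission and its serotonin modulation, without yet attributing that to ethanol acting on the hippocampus. Our next aim should test impaired nursing and growth restriction. We would track daily weights, milk bands, temperature, maternal care and brain weight, add air controls restricted to the same growth curve, and include a lower dose or nutritionally supported exposed group. If growth-matched controls reproduce the phenotype, nutrition is the leading explanation. Any deficit beyond theirs would justify pursuing serotonin receptor mechanisms such as 5-HT1A signalling.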